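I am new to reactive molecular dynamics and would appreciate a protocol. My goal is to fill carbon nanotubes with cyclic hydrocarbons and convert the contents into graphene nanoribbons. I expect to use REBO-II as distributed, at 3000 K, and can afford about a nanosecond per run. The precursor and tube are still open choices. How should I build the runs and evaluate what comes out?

Your precursors carry hydrogen, and you have only a nanosecond to loosen it. With the distributed parameters, bound hydrogen stops fusion from finishing, while practical experience is that more heat destabilizes the tube. You need to weaken the C–H bond, but only a little, because slightly too much can give clumps or cages. Loss of the hydrogen that caps the edges may be responsible, though that is unproven.

1. Start where the recipe is established. Use five-membered, six-membered or fused rings in a periodic, 3 nm (18,0) tube, at about 33 guest carbons per nanometer. Add a Lennard-Jones interaction to keep them off the wall.

2. Change only β in the attractive C–H term, from 1.4344 to 1.54 Å⁻¹. Usable windows depend on the precursor and lie within about 1.50–1.56, and even 1.55 can close a cage.

3. Run for 1 ns at 3000 K without deleting any hydrogen.

4. Count hexagons and calculate the average distance of guest atoms from their best-fit plane. Cages also have hexagons, so require flatness as well.

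5. Go down by 0.01 for clumped or curled carbon, and up by 0.01 for lingering hydrogen-rich fragments.

6. If you choose other conditions, the window may move. Run 1.4344, 1.54 and 1.60 from the same three packings and take the lowest value that repeatedly yields flat ribbons. Failing that, scan at 0.01 intervals between a value leaving fragments and one causing clumping or curling. If all three values stall, repeat without hydrogen, and explore higher β only if that run fuses.

This adjustment reduces the isolated C–H bond energy from around 4.5 to 3.8 eV and was tuned toward a known product, so it cannot supply real rates, mechanisms or product preferences. Use it to build structures, beginning with the (18,0) tube at 1.54.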